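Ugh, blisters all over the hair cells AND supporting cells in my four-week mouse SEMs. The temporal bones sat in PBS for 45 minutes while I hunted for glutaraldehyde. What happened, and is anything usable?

Those are almost certainly postmortem blebs from the 45 minutes in PBS. Without oxygen, cells run out of ATP and swell, and their membranes lift off the cytoskeleton. The glutaraldehyde then preserved that state. Having them on supporting cells too fits well, and unfortunately they can't be reversed.

You can still get something from these ears:

- Hair cell counts, row organization and bundle orientation should be usable wherever the surface is visible.
- Gross bundle shape is worth a cautious look, compared with controls that had the same delay.
- Surface texture, tip links, stereocilia fusion and fine measurements aren't trustworthy, so repeat those.

Next time, have 2.5% glutaraldehyde in 0.1 M cacodylate with 2 mM calcium chloride ready before you euthanize, and work one mouse at a time. Drop each temporal bone straight into it, remove the stapes, nick the apex and gently flush fixative through, ideally within two or three minutes. Fix for two hours at room temperature, then overnight in the fridge. One promptly fixed littermate should confirm the explanation. If that also blisters, check your buffer's concentration and osmolality.

If the glutaraldehyde ever goes missing again, flush with 4% PFA straight away and transfer the bones once you find it.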